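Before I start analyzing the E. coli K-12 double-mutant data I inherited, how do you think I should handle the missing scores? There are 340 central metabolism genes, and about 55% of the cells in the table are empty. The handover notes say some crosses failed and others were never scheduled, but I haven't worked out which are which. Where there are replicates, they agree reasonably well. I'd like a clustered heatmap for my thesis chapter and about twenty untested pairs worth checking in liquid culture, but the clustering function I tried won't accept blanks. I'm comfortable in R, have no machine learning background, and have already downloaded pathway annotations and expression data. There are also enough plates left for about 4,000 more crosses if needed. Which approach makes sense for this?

I'd cluster on the measured scores first, because you don't need to fill the blanks. Make a symmetric gene-by-gene matrix, calculate cor(x, use = "pairwise.complete.obs"), and pass as.dist(1 - r) to hclust with average linkage. Give that tree to pheatmap and show blanks in grey. With evenly scattered gaps, two genes share about 70 measured partners. Check this with crossprod(!is.na(x)), and drop the sparsest genes until overlaps reach about 30.

Before trusting the tree, plot the blanks in chromosome order. Rectangular blocks suggest unscheduled crosses, empty rows suggest problem strains, and a diagonal band suggests linkage. Mask pairs within roughly 30 to 50 kb, where poor recovery mimics sickness. Isolated gaps between healthy, unlinked mutants could be synthetic lethals, so don't replace them with zeros.

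For your twenty pairs, estimate each blank from the ten most similar genes with a measurement for that partner. Test this by hiding 10% of known scores and checking that it beats gene averages. If it doesn't, try softImpute, or choose isozymes and parallel routes from your annotations. Use expression data to favor genes active in your medium.

I'd spend about 1,000 crosses on poorly covered genes you care about and your top hundred candidates, then take the best twenty into liquid culture alongside wild type and both single mutants.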